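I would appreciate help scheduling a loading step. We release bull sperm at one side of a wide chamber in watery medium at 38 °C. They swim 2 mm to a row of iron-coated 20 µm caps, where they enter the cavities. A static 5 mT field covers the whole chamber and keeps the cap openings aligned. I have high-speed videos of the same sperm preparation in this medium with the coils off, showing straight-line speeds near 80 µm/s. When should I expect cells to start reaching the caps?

Expect well-aimed cells of typical speed after about 25 seconds, using your coils-off measurement as it stands.

Field-free videos can underestimate speed when a sperm's head is already inside a magnetic cap. The field then restrains the head, probably changing the tail's waveform, and speed can rise about 1.6-fold. Your cells cross those 2 mm before they enter a cap. The field has no magnetic coating to act through during that journey, so no correction applies.

Proceed with an ordinary travel-time estimate.

1. Check the pixel scale and frame rate, and confirm that the videos were recorded at 38 °C.
2. Track the progressively motile cells, leaving out any that are stuck to the glass.
3. Calculate each cell's straight-line speed as net displacement divided by elapsed time. Summing frame-to-frame steps would count head wobble as forward progress.
4. Divide distance by speed. Your typical value gives 2,000 µm ÷ 80 µm/s = 25 seconds. Repeat the calculation with the upper end of your speed distribution to estimate the earliest arrivals. A cell moving at 100 µm/s, for example, would need 20 seconds.
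5. Allow for heading. The field does not steer bare sperm, so cells setting off at an angle or following curves will arrive later, and some will miss the row. For a straight track at angle θ to the direct route, the time is 2,000/(v cos θ), with v in µm/s.
6. Release the sample gently so that bulk flow does not carry it across, and start filming the caps at release. Use that first run to see how long you must wait for enough cavities to fill.

Arrivals should begin at roughly 20–25 seconds and continue well afterward. Filling the row will take longer than the crossing itself, because each cell must also meet an opening head first.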